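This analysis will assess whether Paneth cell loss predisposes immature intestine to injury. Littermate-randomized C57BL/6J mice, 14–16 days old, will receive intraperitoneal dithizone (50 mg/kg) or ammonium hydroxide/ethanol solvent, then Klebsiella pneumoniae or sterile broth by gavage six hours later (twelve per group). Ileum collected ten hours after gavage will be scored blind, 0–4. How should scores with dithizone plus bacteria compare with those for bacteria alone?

Dithizone binds zinc, which is concentrated in Paneth cell granules, and it damages and depletes these cells within hours. Mice aged 14–16 days have recently developed Paneth cells, so there is a population to remove. Gavage at six hours therefore delivers Klebsiella when antimicrobial protection of the crypts is weakened, and the following ten hours allow acute injury to develop before that protection is restored. Pups given solvent meet the same bacteria with their Paneth cells intact and should largely tolerate them.

Scores should therefore be higher with dithizone plus bacteria than with bacteria alone. We expect the bacteria-only group to score mostly 0–1, close to the solvent and broth controls. In the combined group, we expect a substantial share to score 2 or more, with epithelial lifting, villus sloughing and sometimes necrosis. Injury is likely to be patchy, so some pups will overlap with controls.

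Dithizone or its alkaline solvent could conceivably injure the bowel without any bacterial challenge, but the design accounts for this. All groups receive the solvent, and the dithizone plus broth group measures the effect of the drug alone. We expect little injury in that group, and the combined treatment should clearly exceed it too.

Each mouse will contribute one blinded score. Because scores are ordinal, we will show individual values and medians, and compare the combined group with each single treatment using rank tests stratified by litter and adjusted for the two comparisons. We will also report the proportion scoring at least 2. Twelve mice per group should reveal a large shift, although a subtle one could be missed.

High scores confined mainly to the combined group will support the hypothesis that Paneth cell loss leaves the immature ileum vulnerable to injury when bacteria arrive.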